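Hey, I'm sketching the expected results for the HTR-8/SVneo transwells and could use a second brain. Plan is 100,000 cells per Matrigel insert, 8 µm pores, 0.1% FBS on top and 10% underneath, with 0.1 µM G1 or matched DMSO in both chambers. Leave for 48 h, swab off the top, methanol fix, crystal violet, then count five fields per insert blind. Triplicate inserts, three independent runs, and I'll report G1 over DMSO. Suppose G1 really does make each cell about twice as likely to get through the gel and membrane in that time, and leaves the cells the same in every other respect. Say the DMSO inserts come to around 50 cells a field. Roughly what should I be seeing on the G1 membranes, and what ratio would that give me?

The count reflects cells that are seeded, survive, cross the gel and pores, stay on the underside, and then remain through staining. The first possible limit is supply, since doubling the chance of crossing cannot give a countable doubling if most cells already cross or the underside is full. A standard 24-well insert has about 33 mm² of membrane. With a field of roughly 0.2 to 1 mm², 50 cells per field represents about 1,500 to 8,000 cells, only a few percent of those seeded. Twice that leaves most cells above the membrane and ample room below. The serum gradient will weaken over 48 hours, but similarly in both arms.

Cells that cross can then divide in the 10% serum, so some stained cells will be daughters of invaders. Faster division under G1 could mimic invasion, but producing a twofold difference that way would require about one extra doubling, and the supposition is that division is unchanged. Ordinary growth therefore multiplies both counts by the same factor and cancels. If G1 also brought arrivals forward, they would have slightly longer to divide, but this should be a modest effect.

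Some cells could also be missed because they stay in the gel, lodge in pores, drop into the lower well or wash off during fixation. Those in the gel are properly removed by the swab, and adherent HTR-8/SVneo cells should mostly stay on the underside. With adhesion and survival unchanged, the same fraction is lost in each arm. Unswabbed cells would pull the ratio towards one, but ten per field would only reduce it to about 1.8, and they lie in a different focal plane.

The G1 membranes should therefore show roughly 100 cells per field against 50 for DMSO, giving a G1 over DMSO ratio of about 2.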